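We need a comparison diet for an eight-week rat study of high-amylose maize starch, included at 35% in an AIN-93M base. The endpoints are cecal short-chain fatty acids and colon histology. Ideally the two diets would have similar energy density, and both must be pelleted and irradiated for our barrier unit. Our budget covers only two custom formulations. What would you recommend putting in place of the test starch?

I'd use the ordinary maize starch already in AIN-93M, swapped weight for weight. It is almost completely digested in the rat small intestine, so it gives a clean contrast with resistant starch. Waxy maize starch is an equally good choice if you want an amylose-free comparator. Keep the dextrinized starch, which helps pelleting, and the 5% cellulose the same in both diets.

The test diet will supply roughly 5 to 15% less energy, depending on its resistant starch content. I'd accept that and record intake and body weight, since rats largely compensate by eating more. If matched energy is essential, replace the 35% with about 27% maize starch and 8% extra cellulose, adjusted to your supplier's energy value. The catch is that cellulose dilutes cecal contents and can alter the colonic mucosa, affecting both your endpoints. Avoid raw potato starch, which is itself resistant, and sugars, which change more than starch digestibility.

Have both diets pelleted with minimal heat, dried gently and irradiated in the same run. Processing can change resistant starch, so assay it in both finished diets before starting. At necropsy, sample unfasted rats at a consistent time of day and weigh the cecal contents. Resistant starch enlarges the cecum, so concentrations alone can understate the increase in the total short-chain fatty acid pool.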